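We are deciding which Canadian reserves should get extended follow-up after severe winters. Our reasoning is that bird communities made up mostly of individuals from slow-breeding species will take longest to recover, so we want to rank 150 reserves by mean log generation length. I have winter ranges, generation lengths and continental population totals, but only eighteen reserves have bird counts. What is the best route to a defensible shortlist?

How common a wintering bird is at a site tends to be almost unrelated to its generation length. An ordinary species average therefore approximates the average over individuals with little bias. For each reserve, sum log generation length across the species mapped there, divide by their number, and rank the results. Avoid starting from population divided by range area, because those crude densities can let locally uncommon species decide your shortlist. This pattern has had limited testing, so compare both versions with count-weighted means in your eighteen reserves, keeping equal weights unless they lose.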